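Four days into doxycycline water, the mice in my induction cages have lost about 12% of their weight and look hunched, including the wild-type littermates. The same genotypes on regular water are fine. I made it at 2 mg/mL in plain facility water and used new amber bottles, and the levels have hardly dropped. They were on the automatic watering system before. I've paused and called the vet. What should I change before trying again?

Your mice are almost certainly dehydrated, given the full bottles and sick wild-type littermates. Unsweetened doxycycline at 2 mg/mL is bitter, so refusal is likeliest. They may also not recognize bottles after automatic watering, or the new sippers may be blocked or airlocked. They need familiar water, gel and moist food on the floor now, and the vet should assess them today for warmed subcutaneous fluids.

Tap each sipper to check that a drop forms. Once the mice have regained their weight and been cleared, offer plain water in those bottles for several days, disconnecting the automatic supply after you see them drinking. If their weight holds, taste was the problem.

Restart with one cage on 2 mg/mL doxycycline in 2 to 5% sucrose, protected from light and replaced every two to three days. Give controls the same sucrose. Weigh mice and bottles daily for the first week, expecting roughly 3 to 5 mL per mouse per day, and hang a bottle in an empty cage to measure dripping. Agree on a stopping point with the vet, such as 10% weight loss or any hunching.

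If they still drink poorly, or sugar would confound the study, use doxycycline chow, commonly 625 mg/kg. It may be easiest anyway, since they can stay on automatic watering.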